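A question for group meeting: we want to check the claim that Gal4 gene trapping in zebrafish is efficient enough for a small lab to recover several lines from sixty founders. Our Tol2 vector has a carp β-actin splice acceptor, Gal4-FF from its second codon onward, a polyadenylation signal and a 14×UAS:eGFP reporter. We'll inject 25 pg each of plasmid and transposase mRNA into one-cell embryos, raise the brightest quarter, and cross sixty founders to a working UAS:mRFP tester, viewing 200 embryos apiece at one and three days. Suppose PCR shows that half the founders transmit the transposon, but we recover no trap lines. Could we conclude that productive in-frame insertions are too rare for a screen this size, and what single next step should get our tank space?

Failed transgenesis would be the simplest explanation, but PCR shows about thirty transmitting founders. Germline mosaicism could hide some insertions, although 200 embryos would almost always include one carried by even 2% of offspring. Silencing of the repetitive 14×UAS could extinguish eGFP, but the working mRFP tester provides an independent readout. Viewing at one and three days misses late genes, yet many genes are active by then.

Rarity remains plausible. Without its own start codon, Gal4-FF needs an insertion in an expressed gene, in the right orientation and frame, which only about one intronic insertion in six satisfies on geometry alone. However, each founder may transmit several insertions, and their number is unknown.

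There is also an untested step between insertion and fluorescence. Every trap makes Gal4-FF fused to part of a host protein, at that gene's expression level. Such fusions can be unstable or mislocalised, and FF is a weaker activator than VP16. Correct in-frame insertions might therefore fail to switch on either reporter. The tester shows that UAS responds to functional Gal4, not that these fusions supply enough activity. Bright injected embryos do not establish this either, because abundant plasmid can give expression without any trapping. Weak activation is only a risk, but it would give the same blank screen as rarity, and more founders with the same vector might simply repeat the ambiguity.

It is therefore clear that the result would show a poor yield from this vector without showing that in-frame insertions are too rare. The tank space should go to a matched screen changing only the activator to Gal4-VP16, still without a start codon, with the acceptor junction and frame verified by sequencing beforehand. Recovering several lines would support the claim and implicate Gal4-FF, though whether that will happen remains uncertain.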